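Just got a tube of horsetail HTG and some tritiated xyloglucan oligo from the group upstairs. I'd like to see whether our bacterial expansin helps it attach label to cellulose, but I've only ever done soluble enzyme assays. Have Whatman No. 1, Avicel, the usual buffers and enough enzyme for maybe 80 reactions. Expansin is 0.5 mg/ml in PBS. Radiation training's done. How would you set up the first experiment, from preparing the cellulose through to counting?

I'd soak the reaction into paper, which washes more easily than Avicel. Start at pH 4.5, because at HTG's optimum of 5.5 good expansin can look inactive. That dip is unexplained and not widely confirmed, so check it yourself.

- Soak half your Whatman overnight in 6 M NaOH (wear goggles), rinse to neutrality and dry. This improves labelling but alters cellulose structure. Cut both types into 10 mg pieces.
- Prepare 20 µl per piece, containing about 1 kBq oligo, 0.15 M succinate, 0.1% BSA and 4 µl fivefold diluted expansin or PBS. BSA limits nonspecific protein effects. PBS shifts the pH, so check a mock mixture.
- Add HTG last, at upstairs' usual dilution, apply immediately and incubate in capped tubes at room temperature.
- Stop with 20 µl of 50% formic acid. Wash in 6 M NaOH for 12 hours, then repeated water changes overnight, until the washings count at background, treating them as radioactive waste.
- Dry, add scintillant and count for five minutes, alongside an input aliquot dried on paper.

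First spend six reactions testing both papers at 1, 4 and 24 hours, and choose a time when labelling is still rising linearly. Then run HTG with and without expansin on both papers in quadruplicate (16 reactions), plus expansin-only and no-enzyme blanks. Include treated paper at pH 5.5, 6 and 6.8 too (24 more). Choose the pH with the largest reproducible ratio of blank-subtracted counts with and without expansin, provided counts are well above background.

Label papers in pencil, and if blanks stay high, wash for an hour in 6 M NaOH at 100°C (resistant vessel, face shield). If expansin does nothing, try preincubating the paper with it across a tenfold dose range.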